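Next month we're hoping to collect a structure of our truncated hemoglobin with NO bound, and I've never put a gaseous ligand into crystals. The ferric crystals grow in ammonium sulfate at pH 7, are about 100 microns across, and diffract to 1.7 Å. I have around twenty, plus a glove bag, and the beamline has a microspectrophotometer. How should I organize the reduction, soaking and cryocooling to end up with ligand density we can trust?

I would reduce with dithionite, rinse, and soak in an NO donor, all in the glove bag. That avoids handling gas, and you can establish the timing on a few crystals.

- Test the chemistry in solution first, recording ferric, deoxy and nitrosyl reference spectra. Use two or three crystals to test mother liquor with 20 to 25 percent glycerol, and keep two as ferric controls.
- Purge the bag several times and use nitrogen-sparged solutions with about 100 mM buffer, since dithionite acidifies them. Keep drops covered.
- Reduce in mother liquor containing fresh 10 mM dithionite for roughly two to five minutes, watching for the color change, then rinse in anaerobic mother liquor.
- Soak in 5 to 10 mM DEA NONOate, diluted at the last moment from a cold stock in 10 mM NaOH. Use a small sealed well and try 5, 15 and 30 minutes, with two crystals each.
- Pass briefly through anaerobic cryoprotectant containing fresh donor and plunge immediately. Keep the dewar just outside a bag opening, since boil-off would inflate a sealed bag.

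If possible, check these spectroscopically before committing the remaining crystals. If they crack, shorten the soaks and lower the concentrations. If conversion is poor, try 10 to 20 mM nitrite with dithionite, which generates NO in place. The last resort is crystallizing the preformed complex anaerobically.

At the beamline, take spectra before and after collection at the same orientation. Use the 500 to 600 nm bands, as the Soret will probably saturate, and keep illumination low because NO can photodissociate. Collect a low-dose dataset first, aiming for a few hundred kGy or less, then a high-resolution pass.

Build NO last, into omit density, with loose angle restraints. Expect a bent ligand near 140 degrees, check its occupancy against neighboring B factors, and inspect the proximal histidine bond. At 1.7 Å, density cannot distinguish NO from oxygen, so the spectra establish its identity.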